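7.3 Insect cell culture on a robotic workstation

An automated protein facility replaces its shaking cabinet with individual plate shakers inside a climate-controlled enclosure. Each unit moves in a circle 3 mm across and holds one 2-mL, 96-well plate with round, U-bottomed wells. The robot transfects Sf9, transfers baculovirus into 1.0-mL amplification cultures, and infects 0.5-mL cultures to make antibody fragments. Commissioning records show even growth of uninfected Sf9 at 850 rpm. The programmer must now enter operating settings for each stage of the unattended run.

Program 1,200 rpm at every culture position, whether it is used for growth, transfection, amplification or expression. Do not add a gentler stage after infection. Although the shakers are now small and separate, the liquid responds to the same orbit, well shape and fill as it would in a cabinet.

The commissioning records cannot justify 850 rpm because infection changes the cells. Settling velocity is proportional to the square of diameter, and Sf9 that enlarge by a quarter sink roughly 60% faster. Below about 1,200 rpm, these cells can collect on the bottom and make amplification erratic. Hi5, if used for expression, also tend to settle and grow badly.

A seemingly modest reduction in speed matters. Orbital acceleration is a = (2πN/60)² × d/2, with N in rpm and the orbit diameter d in meters. Here 1,200 rpm supplies 2.4 g, and 850 rpm supplies only half as much.

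Complete the setup as follows.

1. Verify the orbit of each unit. Hold the enclosure at 27 °C and about 70% relative humidity, use breathable seals, and schedule no incubation beyond about four days, to limit evaporation.
2. Repeat commissioning with Hi5 and visibly enlarged, infected Sf9 at the working volumes. Inspect for deposits the moment motion stops. Have the robot draw from the upper liquid before any pipette mixing, then resuspend and draw again. An increase in cell count reveals settling.
3. When comparing settings, assign units to 1,000, 1,200 and 1,400 rpm. Require clear well bottoms, preserved viability and unwetted seals.
4. Benchmark titer and yield against flasks. Investigate settling first whenever wells diverge. Use a fluorescent marker to locate weak infections, which another amplification round may even out.

This operating point rests on a single laboratory's experience, with no known ceiling. Different orbits, square wells and fills outside 0.5-1.0 mL each require separate qualification.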